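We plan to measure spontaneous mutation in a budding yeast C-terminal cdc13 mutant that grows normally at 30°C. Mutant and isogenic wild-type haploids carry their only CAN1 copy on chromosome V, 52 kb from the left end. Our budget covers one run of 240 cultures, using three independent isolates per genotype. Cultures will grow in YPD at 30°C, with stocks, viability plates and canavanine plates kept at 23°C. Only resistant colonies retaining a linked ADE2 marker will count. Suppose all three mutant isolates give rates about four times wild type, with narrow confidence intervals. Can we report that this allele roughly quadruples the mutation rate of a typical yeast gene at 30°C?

I first need to know what these colonies represent. A cdc13 defect could cause resistance through loss of the chromosome arm, but requiring ADE2 retention largely removes that class. Stocks and plates at 23°C should limit any temperature-dependent mutagenesis outside the cultures, and three agreeing isolates make a stray background mutator unlikely. I would believe a fourfold increase at this reporter.

But can this reporter stand for a typical gene? Cdc13 protects telomeres, and when protection fails, resection exposes single-stranded DNA inward from the end. That DNA is highly mutable, and filling it back in can leave a point mutation in CAN1 with ADE2 intact. My marker would let those events through.

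Perhaps 52 kb is far enough away. I recall tracts reaching a few tens of kilobases in strongly uncapped cells, though I cannot treat that as a boundary. Normal growth at 30°C argues against extensive resection in most cells, but says little about rare episodes. If, for illustration, exposure raised mutation a thousandfold, it would need to reach CAN1 in only 0.3% of divisions to quadruple the rate. I would never see that in a growth curve.

With 32 ends in a 12 Mb genome, only about 14% of the DNA lies this close to a telomere. A local effect could therefore produce my result while leaving most genes untouched, and narrow intervals would not distinguish it from a global one.

Since there is only one run, I would first build matching strains with the same CAN1 and ADE2 reporter hundreds of kilobases from either end. Two positions, two genotypes and three isolates leave 20 cultures each, enough to resolve a fourfold effect. A similar increase at the internal site would support the broader claim. As designed, the risk of mistaking telomere-proximal mutagenesis for a general increase is too substantial, and I could report quadrupling only at this location.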